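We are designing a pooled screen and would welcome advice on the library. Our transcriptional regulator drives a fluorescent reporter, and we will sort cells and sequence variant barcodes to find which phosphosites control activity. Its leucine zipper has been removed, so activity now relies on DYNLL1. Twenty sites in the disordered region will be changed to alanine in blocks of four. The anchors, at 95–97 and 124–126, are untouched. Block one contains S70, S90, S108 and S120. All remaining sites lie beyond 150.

Split block one before synthesis. S90 sits five residues ahead of the first anchor and S120 four ahead of the second, both within the strands DYNLL1 is expected to hold. Alanines there could each loosen binding slightly and together silence your zipperless regulator. The sorter would report a convincing hit even if phosphate played no part.

1. Reserve 90–99 and 119–128 in every general block, and avoid even conservative replacements there. Block one then contains only S70A and S108A.
2. Give S90A, S120A and their combination their own barcodes, without other substitutions. Two normal singles do not guarantee a normal double.
3. Include the parent and a variant with both anchors disabled, keeping everything zipperless.
4. Measure DYNLL1 binding individually for these variants, with and without kinase activation, and take partial losses seriously.

These boundaries are predictions, and direct evidence for the flanking effect is limited. Check by titrating DYNLL1 against unphosphorylated wild-type and mutant fragments. Until then, label any variant that loses both fluorescence and binding as a possible binding-site defect.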